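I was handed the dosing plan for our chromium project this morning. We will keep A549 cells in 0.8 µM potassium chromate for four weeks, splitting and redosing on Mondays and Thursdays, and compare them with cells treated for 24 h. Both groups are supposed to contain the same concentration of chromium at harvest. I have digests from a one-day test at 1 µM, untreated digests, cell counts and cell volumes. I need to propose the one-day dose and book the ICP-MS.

My instinct is to say that trapped Cr(III) builds up until division offsets uptake, which with daily doubling means twice the first-day level. But passaged A549 cells can settle near a third of the first-day level, even with fresh chromate and reduced growth. I could be about sixfold too high, so the long arm has to be measured before I choose a dose.

First, I'll pilot 0.8 µM for two weeks and measure weekly to see whether the level is flat. Every harvest needs the same density, medium volume and interval since dosing. Concentration is chromium amount divided by the product of cell count and mean cell volume.

Second, I need standards. Planning figures are roughly 60–100 times the medium concentration for chronic cells and around 260 times after one day. I'll centre the chronic standards on the digest equivalent of 70 µM and cover about 15–400 µM, which should also take in my test digests.

Third, I'll subtract untreated background from both burdens and calculate test dose × chronic burden / test burden. I expect something near 0.3 µM, well below the chronic dose.

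Fourth, I'll try 0.1, 0.2, 0.3, 0.5 and 0.8 µM for 24 h at the chronic harvest density and interpolate. I can't skip this, because proportional uptake is an assumption below 1 µM, and equalising density may narrow the gap.

Fifth, I'll verify the match in sister flasks at week four. Tuesday samples and Thursday samples taken before feeding will show whether the harvest misses a peak. I'll save spent medium to check for depletion.

I don't know why the level falls. Crowding, dilution between feeds, depletion and adaptation are all candidates. The ratios rest on little evidence, so they only position my pilot, and its readings will set the dose.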